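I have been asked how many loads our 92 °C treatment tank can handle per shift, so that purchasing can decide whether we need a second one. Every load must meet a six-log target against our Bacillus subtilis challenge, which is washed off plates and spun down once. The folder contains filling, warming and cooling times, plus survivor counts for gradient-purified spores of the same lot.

My capacity estimate depends on the hold, and these counts describe the wrong preparation. Barely washed plate spores withstand wet heat longer than purified ones, even when core water, calcium dipicolinate and germination agree. I would be promising too many loads.

There is no established conversion, so I will heat our actual challenge at 92 °C in the tank liquid, plot log survival and read the six-log time directly. I will add warming lag and a batch margin, verify at the coldest spot, and only then divide shift length by total cycle time.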